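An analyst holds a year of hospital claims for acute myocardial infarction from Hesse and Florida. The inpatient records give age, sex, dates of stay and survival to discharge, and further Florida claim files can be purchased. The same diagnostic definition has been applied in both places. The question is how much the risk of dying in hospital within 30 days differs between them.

The usual estimate divides inpatient deaths D by inpatient cases N, but it lets billing determine who is counted. Suppose both places have identical patients and outcomes, including E people who die in the emergency department. Florida bills these as outpatients and reports D/N. Hesse bills them as inpatients and reports (D + E)/(N + E).

Their ratio is (1 + E/D)/(1 + E/N), which exceeds one despite identical care. Because deaths are far fewer than cases, E/D dominates. If E is a tenth of D, Hesse looks nearly a tenth worse.

Two remedies follow. With emergency records, count deaths without admission that list infarction first, and add them to Florida's numerator and denominator.

Without those records, note that most such patients appear in Hesse as same-day stays, mixed with patients Florida would also have admitted. The group identifiable in both places is all stays with matching admission and discharge dates. Remove those N0 stays and their D0 deaths from each, giving (D − D0)/(N − N0). This understates absolute mortality and misses brief stays crossing midnight.

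Standardize by age and sex, and report the aligned ratio beside the conventional one. Neither isolates care quality.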